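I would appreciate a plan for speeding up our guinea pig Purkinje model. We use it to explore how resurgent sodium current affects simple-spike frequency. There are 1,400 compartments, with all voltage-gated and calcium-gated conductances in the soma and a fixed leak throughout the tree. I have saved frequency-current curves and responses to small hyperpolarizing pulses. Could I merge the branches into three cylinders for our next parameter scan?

Yes, the standard reduction suits this model. It causes trouble in Purkinje models whose dendrites fire calcium spikes, because shortening the tree brings two spike generators together and can abolish tonic firing. Those models benefit from a slender active compartment tuned to restore the distance. Your gated conductances are all somatic, so there is no second generator to keep apart.

1. Copy the soma and its channels exactly.
2. Sort the branches into near, intermediate and far groups. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, using the branch radii and lengths.
3. Join these end to end, starting at the soma.
4. Multiply dendritic leak density and specific capacitance by the old dendritic area over the new area, so that the soma sees a similar load.
5. Replay the hyperpolarizing pulses and compare their amplitude and time course. Correct any mismatch through the passive parameters.
6. Check the frequency-current curves at both ends of your resurgent conductance range.

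Once those agree, run the scan with the four compartments.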